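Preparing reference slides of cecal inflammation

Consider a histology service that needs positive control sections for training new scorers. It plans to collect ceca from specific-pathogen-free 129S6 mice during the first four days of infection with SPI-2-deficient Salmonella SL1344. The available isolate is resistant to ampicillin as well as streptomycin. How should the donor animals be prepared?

A heavily colonized cecum is not necessarily an inflamed one. SPI-2 mutants can thrive after streptomycin while causing little early disease, and ampicillin gives more inflammation in 129S6 mice, as it does in C57BL/6. The day-one contrast requires a microbiota. The drugs could differ in how many commensals they leave or in which kinds, with the second explanation the more likely. To obtain inflamed tissue with this resistant isolate, gavage donors with 20 mg ampicillin 24 hours before infection, and confirm that fecal lipocalin-2 far exceeds 200 ng/g before harvesting.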